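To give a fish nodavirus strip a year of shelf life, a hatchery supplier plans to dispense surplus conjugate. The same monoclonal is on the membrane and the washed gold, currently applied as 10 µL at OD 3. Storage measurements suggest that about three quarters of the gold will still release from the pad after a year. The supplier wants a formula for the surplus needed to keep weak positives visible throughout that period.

If a fraction r releases, delivered antibody is D = r × loading × OD × volume. Compensating for r = 0.75 gives OD 3/0.75 = 4, but this assumes that the surplus does fresh strips no harm.

Signal is roughly proportional to labeling × capture probability. Labeling rises with D, whereas capture can fall because detector reaches the shared epitopes first. Washing and viral multivalency do not rule this out. Either heavier coating or more gold could therefore weaken fresh strips.

This explanation is inferred, and laboratories get conflicting trends, from optima near OD 0.5 to gains until background interferes at OD 4–6. The response must be measured.

Determine the minimum stabilizing loading by salt challenge. Prepare 0.5, 1, 1.5 and 2 times that loading, rejecting aggregated batches. Dispense each at OD 0.5, 1, 2, 4, 6 and 8 in 10 µL, and run duplicate blanks and weak positives in fish extract. Extend the grid if an edge wins. Choose a loading and OD where both OD and r × OD give strong lines with clean blanks, then confirm on aged strips.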